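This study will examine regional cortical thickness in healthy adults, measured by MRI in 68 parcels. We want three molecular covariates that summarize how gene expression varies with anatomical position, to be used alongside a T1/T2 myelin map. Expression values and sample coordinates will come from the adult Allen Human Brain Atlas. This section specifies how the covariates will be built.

We will fit three partial least squares components, predicting coordinates from expression, using all brain structures. Only after scoring will we select cortical samples, interpolate their scores onto the surface and average within the thickness parcels. Excluding noncortical tissue beforehand would change the gene weights, yielding gradients that explain myelination, aerobic glycolysis and the first principal component of expression less well in this atlas. On other cortical maps compared, neither fit clearly wins, so we assume no gain for thickness itself. The three whole-brain gradients will enter the thickness regression together as our default covariates.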